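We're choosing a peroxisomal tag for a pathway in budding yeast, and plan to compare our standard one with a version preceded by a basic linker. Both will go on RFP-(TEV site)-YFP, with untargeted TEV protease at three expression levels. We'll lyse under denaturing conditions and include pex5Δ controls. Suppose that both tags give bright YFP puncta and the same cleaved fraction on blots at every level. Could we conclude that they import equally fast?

Your inference depends on the destination being a refuge from the enzyme. But an enzyme needs no address of its own to enter a compartment that admits assembled complexes. It only has to be holding something that has one, and it can then finish its work inside.

Pex5 delivers folded cargo, so your protease probably gets into peroxisomes attached to the reporter. A quickly imported molecule could be cut after arrival and give exactly the bands of one caught in the cytosol. You might then discard the better tag as no improvement. Neither denaturing lysis nor pex5Δ excludes cutting within peroxisomes, and bright YFP puncta show only that the tagged half gets there eventually.

So that result would leave speed unresolved. Matching blots are compatible with about a tenfold gap in import before cleavage. Look at the RFP, because once parted from the tag it remains on whichever side of the membrane it had reached. Keep reporter expression fixed, spread the protease levels over roughly a hundredfold, and add a strain with none, in which RFP should be punctate. Take confocal images at a common level where both diffuse and punctate red signal can be measured. Use YFP to find the peroxisomes, subtract background, and divide their mean RFP brightness by that of the cytosol. With growth conditions matched, choose the tag with the higher ratio.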